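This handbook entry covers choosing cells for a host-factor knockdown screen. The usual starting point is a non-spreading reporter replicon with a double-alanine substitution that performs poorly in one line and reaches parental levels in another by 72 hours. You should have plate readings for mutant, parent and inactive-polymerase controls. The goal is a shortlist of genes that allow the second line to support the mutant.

1. Sequence replicon RNA from the supportive line before ordering siRNAs. Wildtype revertants can generate its signal, leaving no rescue factor to find.
2. Compare DNase-treated input with 24, 48 and 72 hour samples by RT-PCR and Sanger sequencing, because takeover develops over time.
3. Divide wildtype peak height by total height at each mutated base, since consensus calls hide mixtures. If this rises, halt the screen and retest a fresh, verified clone.
4. Proceed only with stable sequence throughout and parental early kinetics, because compensatory changes also mimic tolerance.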